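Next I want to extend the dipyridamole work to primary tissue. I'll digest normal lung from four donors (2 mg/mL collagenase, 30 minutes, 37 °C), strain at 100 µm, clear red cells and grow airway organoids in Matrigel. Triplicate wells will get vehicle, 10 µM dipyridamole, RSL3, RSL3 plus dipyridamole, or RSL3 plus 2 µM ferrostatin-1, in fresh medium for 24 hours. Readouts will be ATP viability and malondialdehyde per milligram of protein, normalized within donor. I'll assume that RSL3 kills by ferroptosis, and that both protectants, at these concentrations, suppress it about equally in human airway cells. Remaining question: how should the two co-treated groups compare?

Equal protection in cells should carry over to organoids provided dipyridamole arrives before RSL3 causes irreversible damage. For a molecule of about 505 Da, a rough diffusion coefficient in dilute gel is 200 to 400 µm²/s, giving about 20 to 40 minutes to travel 1 mm. Dipyridamole is membrane-permeant, and airway organoid walls are only a few cells thick. RSL3, at about 441 Da, must cross the same gel and then generally takes hours to kill, so it gains little head start.

Depletion is also unlikely. An assumed 500 µL well holds 5 nmol of dipyridamole. Even hundredfold accumulation in roughly 0.1 µL of cells would remove only about 2%. Protein binding may slow entry somewhat, but the medium provides a large reservoir.

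Residual Matrigel could inflate the protein denominator, since 30 µL contains roughly 0.3 mg, against tens of micrograms from cells. It should be removed before lysis, but would affect two equally protected groups similarly.

The two co-treated groups should therefore look about the same within each donor. Both should show higher ATP and lower malondialdehyde per milligram than RSL3 alone, shifting towards vehicle values by similar amounts.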